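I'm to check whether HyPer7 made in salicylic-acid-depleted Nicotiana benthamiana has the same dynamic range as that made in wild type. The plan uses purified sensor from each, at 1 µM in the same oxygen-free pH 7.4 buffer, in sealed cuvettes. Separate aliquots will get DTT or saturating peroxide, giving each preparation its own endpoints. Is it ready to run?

Most people would ask about pH, but both preparations share one buffer.

What catches my eye is that each group defines its own baseline. That misleads when the groups react differently to the treatment meant to set it. In living leaves depleted of salicylic acid, DTT can oxidise HyPer7, probably by provoking peroxide production. The floor then sits too high, and the range looks falsely narrow.

But DTT is itself a reductant, so it needs something else to supply an oxidant. My cuvettes hold purified protein, with no living tissue and no oxygen. The plants' altered redox balance was left behind at purification.

DTT can therefore set the floor as usual. I'll add 10 mM, let the 488/405 nm ratio settle, and divide each preparation's peroxide ratio by its own DTT ratio. The plan can go ahead as written.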